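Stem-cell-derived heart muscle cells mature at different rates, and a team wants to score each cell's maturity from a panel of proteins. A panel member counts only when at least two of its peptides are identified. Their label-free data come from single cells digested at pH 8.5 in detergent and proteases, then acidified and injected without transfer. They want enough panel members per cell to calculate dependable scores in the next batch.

Scoring requires peptides, and identification requires their masses to match predictions. Disulfide-linked or oxidized cysteines break that match, dropping some proteins below two peptides. Hence the digestion mix needs a reductant, initially 1 mM fresh DTT.

Reoxidation proceeds mainly through thiolate, whose fraction is 1/(1 + 10^(pKa − pH)). With pKa near 8.5, this falls below one millionth at pH 2. Prompt acidification can therefore replace alkylation, and the search must specify unmodified cysteine.

Practical outcomes vary among laboratories, so verify panel coverage with and without DTT, searching each cell independently.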